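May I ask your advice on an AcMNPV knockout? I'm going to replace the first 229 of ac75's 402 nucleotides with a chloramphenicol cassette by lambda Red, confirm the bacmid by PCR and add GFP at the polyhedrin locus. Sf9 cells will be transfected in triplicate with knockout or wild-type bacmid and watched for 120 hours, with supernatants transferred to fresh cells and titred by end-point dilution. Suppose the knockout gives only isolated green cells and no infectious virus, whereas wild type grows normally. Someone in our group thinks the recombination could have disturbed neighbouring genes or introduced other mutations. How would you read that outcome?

I start from what lambda Red relies on. It was developed for bacterial DNA, and works cleanly when the homology arms are unique and the replaced stretch does only one job. The bacmid is maintained in E. coli, so the chemistry carries over, but baculovirus genes are tightly packed, with promoters and transcripts overlapping their neighbours.

Could the cassette therefore be disabling another gene? To mimic this phenotype, it would have to all but abolish something essential. Keeping the last 173 nucleotides of ac75 should preserve the nearby start signals of downstream ac74, since baculovirus promoters are compact. The upstream neighbour, ac76, matters more because it is needed for budded virus production. However, its coding sequence and promoter lie outside the deletion. The cassette could alter the tail of a shared transcript, but I would expect that to change expression somewhat, and a complete loss of infectivity is a lot to ask of it.

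I also wonder about changes elsewhere, since the genome contains repeated regions that Red could recombine, and junction PCR wouldn't see that. With brief induction, though, most correctly targeted clones are intact, and a stray change would have to hit an essential function. Triplicate transfections of one clone don't test this, but it remains an unlikely explanation.

The isolated green cells tell me that the bacmid entered and expressed its marker. With wild type spreading normally, and nothing appearing on passage or titration after 120 hours, I would read the outcome as showing that ac75 is most likely required for producing infectious budded virus. It doesn't identify which step fails. I would reinsert ac75 with its own promoter at the polyhedrin locus of the same knockout bacmid, which tests both of your colleague's concerns at once, and I would expect that to restore growth.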